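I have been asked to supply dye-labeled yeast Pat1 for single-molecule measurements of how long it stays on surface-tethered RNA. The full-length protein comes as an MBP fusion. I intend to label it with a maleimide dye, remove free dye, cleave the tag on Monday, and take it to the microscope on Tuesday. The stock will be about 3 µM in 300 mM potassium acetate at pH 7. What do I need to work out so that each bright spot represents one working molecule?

My habit would be to meet any cloudiness with NaCl or glycerol, or to trust the final dilution, and none of these is dependable for Pat1. It condenses in this buffer at submicromolar concentrations. The condensates hold up against salt and glycerol, though a screen can't rule out every dose. Whether dilution clears them once formed is unknown, and leftovers would give me bright spots containing many molecules.

Arginine does dissolve them, and it is more potent an hour after condensation than a day after. Leaving the tube until Tuesday would therefore raise the amount I need.

I will cleave a little labeled protein and note when condensates appear. At one hour, and again with untreated material at 24 hours, I will set up buffer alone, NaCl, glycerol and an arginine titration, keeping pH and Pat1 concentration equal. I will image every tube, spin it, run the supernatant on a gel and test it for RNA binding. Never-condensed fusion will get the same additives, so I can tell whether weak binding comes from the additive or from poor recovery.

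RNA makes these condensates easier for arginine to dissolve, but free RNA would compete with my tethered substrate, so I will leave it out.

If salt or glycerol gives active Pat1, I will use it. Failing that, I want the lowest effective arginine concentration, either present from cleavage onward or used to redissolve a fresh pellet.

Is that sure to give me good protein? No. Arginine disperses the condensates, but neither route is an established preparation, and dispersed Pat1 might still be inactive. I must confirm cleavage, yield and binding, and look for single-step photobleaching.

I will run the pilot this week, then cleave, dissolve and image on a single day using the condition that passes.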